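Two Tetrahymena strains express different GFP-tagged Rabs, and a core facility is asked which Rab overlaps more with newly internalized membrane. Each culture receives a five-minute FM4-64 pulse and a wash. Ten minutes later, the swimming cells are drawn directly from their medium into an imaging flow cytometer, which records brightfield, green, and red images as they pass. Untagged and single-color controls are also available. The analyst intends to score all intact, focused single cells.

Question 1. When does an outwardly healthy Tetrahymena cell need further screening before its overlap is measured, and does that apply here?

Answer. Further screening is needed when live cells are held immobilized for microscopy. They can develop apparent multivesicular phagosomes that accumulate FM4-64, more often as time under the coverslip increases and especially in polyethylene oxide. In that setting, one inspects the dye channel and keeps cells with few or none. Here the cells swim in medium until they enter the instrument. They are never mounted, so the cause is absent and the analyst's plan is appropriate.

Question 2. How should the analyst obtain the scores?

Answer. First, correct spectral spillover with the single-color controls, and use untagged cells to judge green autofluorescence. Second, select intact, focused single cells in brightfield, applying the same gates to both strains. Third, subtract background and threshold each fluorescence channel separately to retain brightly labeled structures. Fourth, find the pixels common to the two masks. Fifth, sum the red intensity in those pixels and divide it by the red intensity in the entire red mask, then make the corresponding calculation for green. The red fraction describes how much measured dye coincides with the Rab, and the green fraction describes how much measured Rab coincides with dye. Finally, summarize both fractions for each culture and compare the strains at their matched time after labeling.

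Question 3. Would it be safer to discard cells with large red bodies anyway?

Answer. No. Immobilization cannot have produced a structure in a cell that was never immobilized. Large labeled objects here could be ordinary food vacuoles, normal posterior groups of endosomes, or a real feature of one strain. Removing those cells would select on the very dye distribution being measured and could conceal a true difference. The analyst should keep the usual quality gates and score every cell that passes them.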